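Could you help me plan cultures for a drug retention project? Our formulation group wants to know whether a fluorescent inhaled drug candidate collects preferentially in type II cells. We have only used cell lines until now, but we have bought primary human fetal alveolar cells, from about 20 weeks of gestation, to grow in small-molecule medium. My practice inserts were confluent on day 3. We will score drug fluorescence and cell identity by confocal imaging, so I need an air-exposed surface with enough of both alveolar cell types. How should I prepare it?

Keep the inserts submerged for about two weeks before exposing them to air, even though they look ready on day 3. That early sheet consists of type I-like cells. The type II cells you want to score accumulate on it later, and lifting at confluence leaves fewer of them. With submersion, plan on roughly one cell in ten.

1. Coat inserts with growth factor-reduced Matrigel and seed 50,000–60,000 cells/cm².
2. Use medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide throughout, changing it every two to three days. Standard supplier medium can let the cells turn spindle-shaped, so waiting alone is insufficient.
3. For each new lot, stain submerged inserts on days 3, 7, 14, and 21. Calculate 100 × HTII-280+ cells / total nuclei. Record cells per area as well, because losing other cells also raises the percentage.
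4. Remove the apical medium when the percentage levels off, usually near day 14. It tends to decline if submersion continues to day 21.
5. Feed from below for another 7–14 days, and apply your compound on days 21–28. Under a tight deadline, one week submerged and one week in air is workable.
6. Assign drug fluorescence to type II cells with HTII-280 and to type I cells with HTI-56. During expansion, nearly all the cells carry SP-B and pro-SP-C alongside podoplanin and aquaporin 5, so those markers would blur your comparison.
7. Confirm maturation by imaging junctions and measuring phosphatidylcholine. Use homogenates for content and apical washes if you need to show secretion.
8. Include early-lifted and never-lifted inserts of the same age to distinguish the effect of air from that of time.

These timings have a narrow experimental basis, so trust your own time course over my dates. Establish them afresh if you change the medium or move to adult, rodent, or stem cell-derived cells.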